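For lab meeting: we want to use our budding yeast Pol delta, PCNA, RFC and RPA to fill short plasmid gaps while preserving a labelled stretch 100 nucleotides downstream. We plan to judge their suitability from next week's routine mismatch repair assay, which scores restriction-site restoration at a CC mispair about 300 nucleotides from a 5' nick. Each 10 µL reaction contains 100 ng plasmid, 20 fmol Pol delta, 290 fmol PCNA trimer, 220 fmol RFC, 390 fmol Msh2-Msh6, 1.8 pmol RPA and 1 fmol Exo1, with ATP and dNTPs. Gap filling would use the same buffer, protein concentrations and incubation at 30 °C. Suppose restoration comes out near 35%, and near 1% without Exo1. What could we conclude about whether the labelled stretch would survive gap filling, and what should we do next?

The tempting reading is that repair needs Exo1, so Pol delta cannot get through downstream DNA alone and the label is safe. I need to ask what that 1% actually measures.

Pol delta with PCNA can displace a downstream strand, and RPA can help by binding the flap. Copying through the mispair would restore the restriction site without excision. A low value therefore argues against frequent displacement over 300 nucleotides. But a polymerase that advanced 150 nucleotides on every plasmid would give the same 1% while displacing a label at 100.

Could the polymerase simply be inactive? The 35% with Exo1 largely rules that out, since restoration requires resynthesis. It does not show that synthesis stops promptly at a duplex. Nor can I assume the repair reaction transfers exactly. Msh2-Msh6 binds both the mispair and PCNA and might restrain synthesis, yet it would be absent from gap filling. A gap might also load the machinery more efficiently than a nick. Matching buffer and concentrations does not settle either possibility.

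Would recovering labelled plasmid settle it? Not by itself, because without a flap nuclease the displaced label would remain attached and look retained. I need to know whether it is still base-paired.

I would conclude only that the proteins support synthesis and rarely reach 300 nucleotides without Exo1 in that assay. Survival at 100 remains unmeasured. I expect many molecules to stop short of the label, but my confidence is too low to commit material.

Next I would run a short time course on the actual labelled, gapped plasmid with just the four proteins, alongside a no-polymerase control. I would confirm filling at a restriction site within the gap, then cut at sites closely flanking the label and run a denaturing gel. A displaced single strand should resist cutting, so I would adopt the earliest time giving complete filling with undiminished release of the labelled fragment.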